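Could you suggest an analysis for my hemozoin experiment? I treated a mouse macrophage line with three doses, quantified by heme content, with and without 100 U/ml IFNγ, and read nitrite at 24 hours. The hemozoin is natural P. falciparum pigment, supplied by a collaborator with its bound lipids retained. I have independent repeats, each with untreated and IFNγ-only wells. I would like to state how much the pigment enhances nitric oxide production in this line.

Calculate the ordinary fold change and report it. Within each repeat, divide nitrite from pigment plus IFNγ by the IFNγ-only value, then summarize each dose across repeats with a confidence interval. Show the pigment-only wells alongside.

Extra validation becomes necessary when a synthetic substitute is used, because hurried synthesis can produce nanocrystals that are more potent by weight than parasite-sized ones, and neither form necessarily matches natural pigment. Your cells received the parasite's own crystals with their lipids attached, so there is no substitute to validate. State the heme doses and cell line with your result.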